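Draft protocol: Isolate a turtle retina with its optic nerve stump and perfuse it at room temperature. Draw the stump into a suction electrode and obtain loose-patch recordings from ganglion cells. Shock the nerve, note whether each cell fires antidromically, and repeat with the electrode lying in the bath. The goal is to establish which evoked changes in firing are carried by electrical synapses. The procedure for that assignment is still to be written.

Comments: So far, these observations can establish where a stimulus must be applied, but the goal concerns how it acts. Activating a tract wholesale may change the firing threshold of cells as well as deliver signals to them, and both effects would depend on the same stimulation site.

A turtle cell could therefore accelerate with no antidromic spike, stay unmoved by bath pulses, and still owe nothing to electrical synapses. Counting it would overstate their reach. Salamander gives grounds for this suspicion: its brief excitation continues under a junction blocker that removes the delayed suppression, possibly because stimulation alters intrinsic excitability. Turtle may differ, so give each phase its own trial:

1. Choose cells firing above 1 Hz, and deliver 100–200 shocks in darkness, one every 1–1.5 seconds.
2. Measure early increases and later decreases separately, out to 640 ms, against the 320 ms preceding the shock.
3. Keep the same cell and repeat in 100 µM meclofenamic acid.
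4. Look for loss of suppression as evidence that the drug took effect. If neither phase changes, treat the test as inconclusive.
5. If suppression goes but excitation stays, record the excitation as dependent on nerve stimulation and unlikely to be explained by coupling alone.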